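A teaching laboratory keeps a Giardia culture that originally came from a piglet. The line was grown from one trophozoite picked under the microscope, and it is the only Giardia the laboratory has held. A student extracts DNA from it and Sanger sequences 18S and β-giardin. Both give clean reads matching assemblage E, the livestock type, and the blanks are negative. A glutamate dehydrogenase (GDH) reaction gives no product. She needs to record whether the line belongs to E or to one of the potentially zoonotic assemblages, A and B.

Question 1. When can matching results at these two loci conceal A or B?

Answer. They can do so when the DNA comes from a mixture of assemblages, as faecal DNA may. Each PCR can amplify one member at the expense of another, leaving a clean trace, and both 18S and β-giardin often miss B. An animal with only host-adapted sequences at those loci therefore has undetermined zoonotic status until an assay able to reveal the hidden assemblage has worked. GDH is commonly added for that reason. The whole problem depends on there being a second assemblage in the tube to overlook.

Question 2. Does the failed GDH reaction leave this student's answer open?

Answer. It does not. Her culture descends from one trophozoite, so any other assemblage in the piglet was left behind when that cell was picked. The laboratory also has no other line that could have crept in. With no mixture for the primers to choose from, the ordinary reading is right. Two concordant loci are sufficient to show that E is present, and in a clone that identifies the line. The empty GDH lane is no evidence of another assemblage, and she need not rescue the reaction to answer her question.

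Question 3. How should she finish the identification, and what should she record?

Answer. She should trim the poor-quality ends of the reads, align each sequence with references for the recognised assemblages, and confirm that the distinguishing positions are covered and clearly called. Having checked that the loci agree and the blanks are negative, she should record "assemblage E, cloned line, typed at 18S and β-giardin" and file the traces. Extra loci and mixture controls are unnecessary. Her conclusion applies to the culture alone. Whether the piglet also carried A or B is a separate question that would require its original faecal sample.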